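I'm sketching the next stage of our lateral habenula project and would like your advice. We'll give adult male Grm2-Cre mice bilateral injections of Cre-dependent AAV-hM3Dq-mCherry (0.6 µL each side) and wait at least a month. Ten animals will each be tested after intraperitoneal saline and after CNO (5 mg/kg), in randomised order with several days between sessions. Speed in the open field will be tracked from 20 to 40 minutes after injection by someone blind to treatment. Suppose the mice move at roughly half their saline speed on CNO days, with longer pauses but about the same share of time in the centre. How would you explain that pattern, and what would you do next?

The 5 mg/kg dose catches my eye, because some CNO is converted back to clozapine, which is sedating, and saline days don't control for that. Could it halve speed by itself? Conversion is limited, roughly a few percent, so I'd expect exposure resembling a few tenths of a milligram per kilogram of clozapine at most. That could have subtle effects, but CNO at this dose usually leaves locomotion in ordinary mice little changed. A halving within 20 to 40 minutes would be much more than I'd expect from the metabolite.

It is, however, what I'd expect from exciting the lateral habenula. Its glutamatergic output drives GABAergic cells in the rostromedial tegmental nucleus, which inhibit midbrain dopamine neurons. That should make mice slower to initiate movement, giving longer pauses and a lower average speed. Unchanged centre time offers no sign of increased anxiety, and randomised order makes habituation to the arena an unlikely explanation. So my reading would be that activating these neurons suppresses movement.

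Next, I'd map mCherry and confirm activation with c-Fos or slice recordings. Then I'd record EEG and EMG to learn whether the pauses are quiet wakefulness or sleep, and use a rotarod to see whether the mice can move normally when pushed. That cohort should include the usual mCherry-only littermates given CNO, which will measure any small drug contribution. After that, I'd test the rostromedial tegmental projection specifically.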